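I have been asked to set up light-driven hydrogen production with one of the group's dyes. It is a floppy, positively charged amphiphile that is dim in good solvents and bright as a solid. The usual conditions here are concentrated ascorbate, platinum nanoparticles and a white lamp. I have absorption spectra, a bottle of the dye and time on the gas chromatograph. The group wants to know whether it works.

This dye needs its motion restricted, so what will aggregate it? I cannot count on ionic strength, since molar ascorbate can dissolve such dyes, probably by replacing their counterions. I need a charge-diffuse anion. I'll titrate sodium iodide into the donor solution, find the fluorescence yield plateau, confirm particles microscopically and test there, beside a vial given water instead. Platinum still makes hydrogen with iodide present. I'll add the salt quickly and skip annealing, which can leave about a tenth of the activity. That estimate rests on one dye family, so I'll check it with a heated portion.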